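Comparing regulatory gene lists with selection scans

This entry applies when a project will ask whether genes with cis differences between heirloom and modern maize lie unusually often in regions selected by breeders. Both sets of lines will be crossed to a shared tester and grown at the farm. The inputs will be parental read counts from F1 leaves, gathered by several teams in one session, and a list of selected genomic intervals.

Most people would compare allele ratios between the sets and go straight to the overlap test. That assumes the ratio removes every sampling influence, when it removes only those acting proportionally on both alleles. In maize hybrid leaves from the field, about 90 morning minutes is enough for ratios at hundreds of genes to vary with collection order. They are a small share of all genes, but can outnumber those that differ between populations. The first two steps therefore matter most.

1. Sow heirloom and modern crosses in adjacent pairs inside randomised blocks. The shifts might come from time of day or from place in the field, and pairing lets you balance both.
2. Harvest in field order, with every team taking both members of its pairs. Write down order, time, team and position, because the analysis needs them.
3. Remove reads and SNPs prone to reference bias. This addresses mapping, and order effects will remain.
4. Graph breeding group against order and position. Where the groups occupy separate ranges, a model cannot reliably tell breeding history from sampling.
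5. Fit log2(non-tester count/tester count) per gene on group, block, team, a cubic polynomial of order within team, and design covariates. Weight by the precision expected from read count, since shallow counts give noisy ratios.
6. Build the gene list from the adjusted group effects. State its size beside the number of order-dependent genes, so readers can see both influences. Each count depends on the test and its power.
7. Run the overlap test on that list, using the genes you could test as the background, since only they could have entered it.

Proceed to step 7 when the groups were interleaved in time and space. If one was harvested after the other, mark the list as confounded and repeat the collection before interpreting any enrichment.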